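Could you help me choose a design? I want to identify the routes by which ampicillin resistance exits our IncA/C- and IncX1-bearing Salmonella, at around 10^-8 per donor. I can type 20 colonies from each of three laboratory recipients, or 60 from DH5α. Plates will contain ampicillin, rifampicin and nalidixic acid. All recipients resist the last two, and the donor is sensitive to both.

Donor mutants are the usual fear with so few colonies, but needing two independent resistance mutations makes them negligible here.

What concerns me is sampling a rare outcome in a single background. Scarce transconjugants often contain rearranged plasmids, and for unknown reasons the recipient can influence which you recover. Sixty DH5α colonies might all show fusion, persuading you that nothing else happens, while HB101 would have shown transposition. That is only an illustration, as neither species nor recA status predicts the direction.

Take the three recipients. Experience varies between labs, and this design checks whether your donor is affected. Use different lineages, mate each with the same four independent cultures, and report replicons and plasmid structures separately. If possible, stretch to 29 independent colonies apiece, for a 95% chance of catching a 10% class within each. Afterwards, transform each product into one plasmid-free host and re-mate into common and original recipients. A steep rise would point to rearrangement as the initial bottleneck.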